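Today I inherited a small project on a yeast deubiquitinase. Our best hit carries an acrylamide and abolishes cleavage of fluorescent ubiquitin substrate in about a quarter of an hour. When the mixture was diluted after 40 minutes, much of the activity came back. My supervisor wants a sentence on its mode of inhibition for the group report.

An enzyme can be fully inhibited hours before a mild electrophile binds it permanently, so this early rebound leaves the mechanism open. I will preincubate for 1 and 12 hours, dilute 100-fold into substrate, and divide each final rate by that of an equally aged vehicle control. Substantial, unchanged recovery supports reversibility over that span, whereas recovery dwindling towards zero suggests slow inactivation, pending mass spectrometry. Twelve hours is untested for this enzyme, so I will check that protein and compound last, and sample later if recovery is still dropping.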